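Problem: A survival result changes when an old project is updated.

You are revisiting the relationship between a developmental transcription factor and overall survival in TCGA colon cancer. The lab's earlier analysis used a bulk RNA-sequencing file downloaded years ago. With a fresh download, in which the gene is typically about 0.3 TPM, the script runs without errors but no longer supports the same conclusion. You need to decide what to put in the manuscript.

Possible cause: The files may come from different pipelines. For a barely expressed gene, legacy RSEM and current STAR values can disagree enough to move roughly a third of patients across the median. Adjusting the pseudocount cannot undo that reordering. How widely this applies is uncertain, so test your gene directly.

Remedy: Establish each file's pipeline and release, and avoid logging values twice. Keep the source originally designated primary. If none was, disclose that both results had already been seen.

Restrict both files to the same patients' primary tumors, matching aliquots where you can. Calculate Spearman and Pearson correlations and the fraction whose median group is unchanged, against a chance level of half. Rescale each source within those patients as z = (x − mean)/SD. Refit continuous Cox models with identical follow-up, covariates and stratification.

Publish both per-SD hazard ratios, their intervals and the agreement measures. If the estimates now resemble each other, the result withstands the processing tested. If conclusions still conflict, label it processing-sensitive. Neither a newer release nor a smaller p-value proves greater accuracy.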